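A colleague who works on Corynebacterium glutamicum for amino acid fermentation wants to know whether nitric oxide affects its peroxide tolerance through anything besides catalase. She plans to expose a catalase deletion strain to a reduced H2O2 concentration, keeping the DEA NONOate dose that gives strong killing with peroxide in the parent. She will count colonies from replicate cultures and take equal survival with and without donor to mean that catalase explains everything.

The plan needs a lower donor dose alongside the present one. A dose chosen in cells that have catalase can miss what NO does in cells that lack it.

In catalase-deficient E. coli, 0.06 mM DEA NONOate increases peroxide killing while 0.6 mM does not, even though 0.6 mM works better in wild type. The low dose reveals a second pathway involving blocked respiration and the flavin reductase Fre. Why the high dose fails is unresolved. The pattern isn't established in Corynebacterium, so she should make the comparison herself.

1. Find an H2O2 concentration that stops the deletion strain growing but does not kill it.
2. Set up no donor, the parental dose and one tenth of that dose, each with and without peroxide, in replicate.
3. Adjust the doses by survival, since pH and gas loss alter NO exposure. For reference, aerated exponential K-12 katEG cultures in LB buffered to pH 8 at 37 °C respond to 0.5 mM H2O2 plus 0.06–0.15 mM donor, added once, for 45 minutes. Her organism may need other values.
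4. Divide each final count by its starting count. Multiply the donor-only fraction by the peroxide-only fraction, and call a combination sensitizing if it falls below that product by more than replicate scatter.
5. Check the pathway separately. In the E. coli mutant, deleting fre nearly abolishes low-dose sensitization. She would need comparable genetic evidence before assigning that mechanism to her species.

If neither dose sensitizes, she should try further doses of both agents and more sampling times. Even then, she could report only that no sensitization was detectable, which leaves other targets possible. If the parental dose sensitizes, she can keep it. If only the tenth does, her original design gives a false negative, and she should work at the lower dose.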